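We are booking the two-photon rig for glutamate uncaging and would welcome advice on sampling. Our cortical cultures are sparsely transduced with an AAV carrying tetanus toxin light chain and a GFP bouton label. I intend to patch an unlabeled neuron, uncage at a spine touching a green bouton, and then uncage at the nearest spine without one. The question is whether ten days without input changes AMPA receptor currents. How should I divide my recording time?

Spend half of it on sister cultures given a matched virus carrying only the bouton label. Your nearest spine may also have lost its input, because toxin levels too low to reveal by GFP can still eliminate VAMP2. Uncaging bypasses the terminal, so you would never notice. Such spines shrink the difference, whatever GFP threshold you set.

Transduce both sets sparsely on the same day. In each, patch GFP-free cells and uncage only at spines clearly contacted by green boutons. Match laser power and distance from the soma. Compare coverslip averages, with preparation as a block.

Reserve coverslips to confirm the block by evoked FM loading and to stain uncleaved VAMP2 at bassoon puncta chosen blind to VAMP2. The silent share of neighbors is about (q − b)/(s − b), using the VAMP2-negative fractions of nongreen (q) and green (s) boutons in toxin dishes and boutons in toxin-free dishes (b). Existing evidence is only qualitative, and a demonstrably small share would justify your pairing.

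Record spontaneous activity as well, since differences between dishes could reflect network changes.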